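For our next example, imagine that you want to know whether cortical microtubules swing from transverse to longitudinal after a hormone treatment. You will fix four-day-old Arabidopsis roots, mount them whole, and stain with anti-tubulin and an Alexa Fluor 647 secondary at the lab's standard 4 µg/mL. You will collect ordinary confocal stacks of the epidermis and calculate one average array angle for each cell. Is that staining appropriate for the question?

An image built by locating single molecules needs each one to stand out brightly from its background. That is why, in dSTORM of whole Arabidopsis roots, excess fluorescent secondary worsens localization by raising background. People's experience at the bench is that a few micrograms per milliliter can leave no clear filaments. Labs see different results, so for dSTORM you would try about 0.04 µg/mL beside your usual amount.

Now look at which microscope we are using. It is a confocal, and it never fits the position of a single molecule. It adds up the light from many dyes at once, so there are no blinks to overlap. Nor is there a faint single-molecule flash for stray antibody in the tissue to drown out. We have brightly stained filaments, a pinhole that rejects out-of-focus light, and only an average direction to measure.

So stain at the standard 4 µg/mL. Collect the stacks, project the outer cortex of each cell, and compare array angles relative to the root axis in treated and control seedlings.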